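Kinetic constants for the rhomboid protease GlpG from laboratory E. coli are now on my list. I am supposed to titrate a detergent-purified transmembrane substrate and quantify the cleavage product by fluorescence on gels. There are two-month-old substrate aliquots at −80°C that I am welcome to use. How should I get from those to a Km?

Before I trust those aliquots, I want to see how they behave at the bottom of the titration. In a γ-secretase assay read by AlphaScreen, frozen C99 reportedly scatters at low concentrations while still being cleaved well at saturation, more so after a week in storage. Whether that carries over to a rhomboid substrate on gels is unknown, but it is worth an afternoon to check. A bright band at the top concentration or a neat calibration line would not answer the question.

I will run three reactions at my lowest substrate concentration, with inhibitor blanks. From each I will load three twofold dilutions within the scanner's linear range, beside product standards containing matching uncleaved substrate. After subtracting blanks and multiplying by dilution, I need the replicates to agree and the dilutions to coincide within replicate error.

If they do, I will work with the aliquots for now and compare them once with a new preparation before giving anyone a Km. If they do not, I will purify substrate and titrate it the same day.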